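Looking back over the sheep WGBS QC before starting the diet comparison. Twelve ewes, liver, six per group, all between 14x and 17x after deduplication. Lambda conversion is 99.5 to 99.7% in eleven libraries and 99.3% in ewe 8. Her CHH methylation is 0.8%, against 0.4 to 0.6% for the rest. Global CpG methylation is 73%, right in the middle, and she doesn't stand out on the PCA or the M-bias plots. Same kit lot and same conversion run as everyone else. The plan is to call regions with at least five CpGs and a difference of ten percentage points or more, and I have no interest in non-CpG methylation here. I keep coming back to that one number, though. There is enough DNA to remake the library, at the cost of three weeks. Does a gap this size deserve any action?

No. Keep ewe 8 and don't remake the library. Conversion of 99.3% is good, and her slightly higher CHH is what you'd expect from the lambda result, so both numbers reflect the same small difference.

An extra 0.2 to 0.4% of non-conversion raises apparent methylation by at most 0.4 percentage points at an unmethylated CpG, and about 0.1 at one that is 73% methylated. Averaged across six ewes, that shifts the group mean by less than 0.07 points, against your threshold of ten. Her global CpG methylation, PCA position and M-bias are all reassuring too.

Report the conversion range of 99.3 to 99.7% in your methods and start the diet comparison with all twelve, with no correction or extra covariate.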